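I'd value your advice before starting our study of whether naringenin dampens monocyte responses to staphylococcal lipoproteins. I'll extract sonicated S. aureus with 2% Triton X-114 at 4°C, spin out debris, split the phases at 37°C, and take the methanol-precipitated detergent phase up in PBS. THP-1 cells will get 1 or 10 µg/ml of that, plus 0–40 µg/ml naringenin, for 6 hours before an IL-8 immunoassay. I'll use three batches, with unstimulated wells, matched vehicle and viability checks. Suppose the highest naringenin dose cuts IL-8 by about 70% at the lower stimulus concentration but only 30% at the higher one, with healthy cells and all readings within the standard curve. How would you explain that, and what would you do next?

If this study misled you despite clean controls, the likeliest weak point would be the identity of the stimulus. Some lipoteichoic acid or peptidoglycan could accompany the lipoproteins, and unstimulated wells wouldn't reveal it. However, insoluble wall largely leaves with the debris, and both are weak stimuli compared with lipoproteins, which this extraction enriches. They would have to supply much of the IL-8 to change your interpretation, which is unlikely.

Residual Triton could also trap naringenin, with more trapping at the higher extract dose. But methanol removes most of the detergent, and even carryover equal to the protein mass would give only 10 µg/ml, roughly a tenth of the concentration needed for micelles. That could hardly sequester 40 µg/ml of naringenin, and your healthy cells also argue against heavy carryover.

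I would read the result as real inhibition that stronger stimulation partly overcomes. At 10 µg/ml, the TLR2 response is probably near its plateau, so the same reduction in signalling costs less IL-8. That cellular saturation can occur with every reading inside the standard curve, and it doesn't imply competition at the receptor.

Next, titrate the extract in half-log steps from about 0.01 to 30 µg/ml at several naringenin doses, comparing absolute IL-8, EC50 and maximum response. I expect a rightward shift, perhaps with a lower plateau. Run Pam2CSK4 or Pam3CSK4 alongside as a defined lipopeptide, and TNF to see whether inhibition extends beyond TLR2. An extract from an lgt mutant would confirm the lipoprotein attribution.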